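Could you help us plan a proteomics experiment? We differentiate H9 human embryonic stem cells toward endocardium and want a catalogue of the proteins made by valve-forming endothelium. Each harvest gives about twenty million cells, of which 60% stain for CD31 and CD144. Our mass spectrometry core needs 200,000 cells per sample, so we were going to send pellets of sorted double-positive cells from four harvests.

Send the core CD144+ LEPR+ CLDN5− cells, with a separate CLDN5+ endothelial pellet from each harvest for comparison. Your double-positive population is likely to include vascular endothelium, and after lysis its proteins would enter the catalogue as valve proteins. LEPR favors endocardium, including that of valves, while CLDN5 identifies the vascular cells. Selecting on the familiar endocardial marker NPR3 would discard valve endothelium, which lacks it.

Spend one harvest on a pilot. These markers recur in human transcriptomic data, but the sort rests on a single line and protocol, and its purity has not been confirmed across the transcriptome.

Begin with the antibodies, which must bind the outside of unfixed cells. In particular, confirm that the CLDN5 reagent stains live vascular endothelium. Many bind the intracellular tail and would let every vascular cell through as negative.

Next, label the harvest with a viability dye and antibodies to CD144, LEPR and CLDN5. Keep CD31 until you have seen that it is on all the CD144+ cells. Select live single cells, then CD144+ events, and draw the LEPR and CLDN5 boundaries from fluorescence-minus-one tubes. Collect both fractions and record the vascular percentage every time. Should LEPR give no usable boundary, collect CD144+ CLDN5− cells and check their LEPR enrichment by qPCR.

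Reserve some of each fraction for RNA before freezing pellets. Expect CDH5 in both. LEPR should be higher in the endocardial sample, along with ADGRG6, ART4 and TMEM108, which played no part in the sort. CLDN5 should be much higher in the vascular sample, accompanied by PDGFB, A2M and PREX2. If that pattern is missing, seek replacement surface markers by comparing valve, chamber and vascular clusters in human fetal single-cell data.

Finally, label the catalogue as coming from fetal-like, endocardial-enriched cells. This gate also retains chamber endocardium, so a valve claim needs comparison with primary valve cells.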